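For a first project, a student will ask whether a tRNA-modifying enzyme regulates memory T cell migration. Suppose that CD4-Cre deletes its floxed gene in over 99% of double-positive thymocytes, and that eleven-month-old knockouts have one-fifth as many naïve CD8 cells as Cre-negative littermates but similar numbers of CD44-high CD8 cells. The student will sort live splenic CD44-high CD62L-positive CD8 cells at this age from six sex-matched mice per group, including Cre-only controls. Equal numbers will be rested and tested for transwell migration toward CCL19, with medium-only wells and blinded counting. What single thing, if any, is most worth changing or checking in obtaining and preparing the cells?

Your design already handles several things that could mislead the student. Cre-only mice cover Cre toxicity, medium-only wells reveal differences in baseline movement, and resting gives the cells time to recover from sorting. Gating on CD62L also avoids comparing very different mixtures of central and effector memory cells, which respond differently to CCL19.

The harder question is whether the cells you sort will still be knockouts. The 99% figure describes thymocytes, whereas your cells have been through up to eleven months of peripheral selection. The fivefold loss of naïve cells suggests that deletion carries a substantial cost in maturation or survival. Any rare cell that escaped deletion would avoid that cost and enter a lymphopenic environment, where proliferation produces precisely the CD44-high CD62L-positive phenotype you plan to collect. CD4-Cre is largely inactive in mature CD8 cells, so there would be little chance of later deletion. An advantage of only about seven doublings would take escapees from 1% to half of the population.

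The normal CD44-high numbers could mean that memory cells tolerate losing the enzyme, but they fit replacement by escapees at least as well. In that case, the student could find normal migration and wrongly clear the enzyme, or find a difference caused by proliferative history. Six mice per group would not help, because the same selection would operate in each.

Escapee enrichment is a serious enough risk that the one thing I would add is a measurement of deletion in the sorted cells themselves. Run quantitative genomic PCR for the intact floxed exon on an aliquot from each mouse, normalized to an unaffected locus and to Cre-negative cells, starting with one or two knockouts before committing the cohort. If much of the intact allele remains, these cells cannot answer the student's question.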